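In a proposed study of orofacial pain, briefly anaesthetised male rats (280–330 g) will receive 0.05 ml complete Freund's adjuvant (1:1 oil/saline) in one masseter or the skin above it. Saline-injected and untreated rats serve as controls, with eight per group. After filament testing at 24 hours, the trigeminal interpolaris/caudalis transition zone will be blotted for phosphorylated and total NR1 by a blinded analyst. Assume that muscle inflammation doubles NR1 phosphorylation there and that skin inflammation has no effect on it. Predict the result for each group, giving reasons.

The signal begins with a 50 µl adjuvant depot, which could leak along the needle track or inflame neighbouring tissue. Leakage from muscle into skin would matter little, since the muscle remains inflamed and skin contributes nothing under the stated assumption. Spread from skin into muscle matters more, but would need to inflame enough masseter to rival direct injection. The viscous emulsion stays largely where placed, and fascia separates the tissues, so slight surface involvement is much likelier than that.

Afferent activity then drives NR1 phosphorylation in the transition zone. Including neighbouring brainstem in the sample could dilute the increase, and phosphatases could erase it, but consistent dissection and rapid freezing with inhibitors should preserve it. Dividing by total NR1 accounts for differences in receptor amount.

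The masseter adjuvant group should therefore show about twice the untreated ratio of phosphorylated to total NR1, chiefly on the injected side, because deep-tissue input sensitises this region. The skin adjuvant, saline and untreated groups should all lie near 1.0, with needle injury contributing little by 24 hours. Both adjuvant groups may nevertheless have lowered filament thresholds, since cutaneous hypersensitivity can be mediated through caudal subnucleus caudalis.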